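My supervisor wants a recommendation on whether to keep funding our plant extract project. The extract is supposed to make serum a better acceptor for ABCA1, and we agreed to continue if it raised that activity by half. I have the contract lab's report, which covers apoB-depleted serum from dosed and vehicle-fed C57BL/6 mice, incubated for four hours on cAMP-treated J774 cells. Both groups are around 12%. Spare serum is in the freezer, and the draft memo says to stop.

Before signing, I should ask what success would have looked like. The memo assumes that much of the 12% runs through ABCA1, as one might expect with human serum. For mice, my starting guess should be about one point. Meeting our criterion would then add just half a point, which scatter or a slight dip in the other routes could hide. These totals cannot settle the funding question.

I will request a repeat on the spare serum, with three or more wells per mouse both with and without cAMP, plus lipid-free apoA-I to verify a severalfold induction. After taking off each condition's serum-free background, I will calculate efflux with cAMP minus efflux without it for each animal, retaining anything below zero.

Next I will put a confidence interval on the dosed-versus-vehicle difference in those values. If it rules out a gain of half the vehicle component, I can recommend stopping. If it is too wide, we need more replication. The vehicle mice will also check my guess, since the 0-2 point range is not widely confirmed.

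For now, the memo will say that total efflux is similar and that the ABCA1 portion, probably small, was not measured.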